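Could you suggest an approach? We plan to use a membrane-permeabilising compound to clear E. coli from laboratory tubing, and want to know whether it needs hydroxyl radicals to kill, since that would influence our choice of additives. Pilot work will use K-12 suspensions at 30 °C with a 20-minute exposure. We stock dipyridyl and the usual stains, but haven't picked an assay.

Your question invites a rescue experiment, in which you add something to shut off one route to death. Such experiments assume that the addition does its usual job, and nothing else, in a damaged cell. Testing it on undamaged cells leaves both assumptions open.

You would be using dipyridyl to shut off iron-driven radical production in permeabilised bacteria. Should it fail there, continued killing would look like independence from radicals, and you might choose an antioxidant additive that weakens your cleaner.

The chelator can even work backwards. At doses that kill nothing alone, it can give more radical signal, more broken DNA and fewer survivors with a membrane-active compound. The reason is unsettled and laboratories' experiences vary, so test your own pairing.

Cross solvent and compound with 0, 250 and 500 µM dipyridyl, using at least three independent cultures. Measure viable counts and hydroxyphenyl fluorescein by flow cytometry throughout, with dye-free controls. Calculate each log reduction against the solvent tube containing the same chelator dose.

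If signal and killing both drop, radicals may contribute. If the signal reaches baseline and killing continues, they are probably unnecessary. If it stays high, you have no answer. In every case, also compare chelator-free killing in air and under anaerobic conditions. Undiminished killing there would show that reactive oxygen isn't required.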